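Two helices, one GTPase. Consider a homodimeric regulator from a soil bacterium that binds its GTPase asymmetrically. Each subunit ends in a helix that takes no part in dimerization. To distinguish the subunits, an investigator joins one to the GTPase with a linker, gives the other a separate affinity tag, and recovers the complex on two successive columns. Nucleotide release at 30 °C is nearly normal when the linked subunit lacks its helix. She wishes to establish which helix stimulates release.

Most people would first cross off the deleted helix and credit the remaining one. That reasoning assumes the complex captured on the columns survived until the measurement. Yet contacts with the GTPase may hold the entire assembly together, so a deletion outside the dimer interface can still liberate the unlinked subunit. Liberated subunits form wild-type homodimers, which may stimulate the GTPase in trans, that is, as separate molecules. The most damaging deletion can then appear harmless.

A sound experiment begins with four constructs: wild type, the two single deletions and the double deletion. The GTPase alone and unlinked mixtures serve as controls. Examine early and late fractions from the second column on a gel. Homodimers of the unlinked subunit bear two tags and are retained longer, so a late excess of that chain signals reassortment. Pool only early, stoichiometric fractions, gel-filter them in the cold, and assay without delay. Cooling appears to help but does not guarantee stability.

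The essential step is to measure every construct by size exclusion with multiangle light scattering at 30 °C, preferably in assay buffer. Search for free homodimer and for assemblies near twice the intended mass. A stable wild type cannot vouch for its mutants, and elution volume cannot replace mass because flexible tails change migration.

Next, compare nucleotide binding, release and turnover with the controls. The helix-dependent fraction of a rate is (mutant − double deletion)/(wild type − double deletion). Intact linked complexes can exchange faster than unlinked mixtures, so be wary of a mutant that matches the unlinked wild-type mixture, or one whose assays disagree.

Assign roles using only constructs that remain one species of the correct mass. An intact, active reciprocal mutant, for instance, shows that the linked helix suffices. Rates from unstable constructs describe mixtures, and even low ones are ambiguous. Rescue in trans is an inference whose size varies between systems; test its plausibility by adding increasing amounts of wild-type dimer to the double deletion.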